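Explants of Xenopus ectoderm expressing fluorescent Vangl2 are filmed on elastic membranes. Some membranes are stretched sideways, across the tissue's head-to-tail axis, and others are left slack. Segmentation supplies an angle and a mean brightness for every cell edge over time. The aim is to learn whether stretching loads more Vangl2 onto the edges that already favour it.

Most people would first divide the brightness of transverse edges by that of longitudinal ones. Consider, though, how those values arise. A cell with baseline m, amplitude A and peak enrichment at angle φ from the head-to-tail axis gives

I(θ) = m + A·cos2(θ − φ).

Its transverse and longitudinal intensities are therefore m ± A·cos2δ, where δ = φ − 90°. Stretch turns edges transversely, shrinking |δ| and raising the ratio even when A is constant.

To isolate A, expand the model as m + a·cos2θ + b·sin2θ. Because a = A·cos2φ and b = A·sin2φ, direction drops out of A = √(a² + b²).

So fit each cell and compute A before averaging, or differently oriented cells will cancel. Compare A and dA/dt between stage-matched, identically imaged explants, with confidence intervals. Estimate the noise floor by shuffling intensities within cells. Examine alignment separately through |δ|, using δ = ½·atan2(−b, −a).

Reports of recruitment by force conflict, so also check whether your lengthening edges gain density faster than slack controls.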